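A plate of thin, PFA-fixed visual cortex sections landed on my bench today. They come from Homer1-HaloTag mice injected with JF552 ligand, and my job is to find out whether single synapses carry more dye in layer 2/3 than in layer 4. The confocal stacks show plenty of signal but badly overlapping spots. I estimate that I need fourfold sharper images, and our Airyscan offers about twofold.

Doubling the tissue's size would cover the gap. I started weighing proteinase K against SDS, but I need neither. Either could wash Homer1 out with its dye, however strong the dye-tag bond, and dye is what I am measuring.

Would water swell things too far? With light anchoring, little acrylate and intact tissue, it should stop around twofold. PBS would leave me short.

So I'll start with an hour of 0.033 mg/ml acryloyl-X in PBS. Next comes half an hour shaking on ice in PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, APS and TEMED at 2 mg/ml each, and 20 µg/ml 4-hydroxy-TEMPO. I'll let the gels set for an hour at 37°C, trim them and give them three hour-long baths in pure water. Then I can image, outline synapses and sum their signal above local background.

This doesn't behave the same in everyone's hands. Before committing the plate, I'll image one section before and after, checking scale, cracks, distortion and total fluorescence across the same region.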